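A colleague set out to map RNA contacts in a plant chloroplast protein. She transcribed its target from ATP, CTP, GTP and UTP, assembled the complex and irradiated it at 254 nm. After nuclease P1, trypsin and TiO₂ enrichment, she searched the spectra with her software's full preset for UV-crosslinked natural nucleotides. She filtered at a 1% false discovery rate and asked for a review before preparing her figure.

Adduct masses depend on the nucleotide that reacted as well as the subsequent processing. With 4-thiouridine and UVA, a P1 and TiO₂ preparation can yield mainly a nucleotide that has lost H₂S and carries two phosphates. Even a minimal search of those samples needs +385.9916 Da.

Her transcript contained only natural bases and was crosslinked at 254 nm, so the thiouridine list does not apply. The preset she chose fits her chemistry. She should keep it, make the usual check that fragments localise each site, and prepare the figure.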